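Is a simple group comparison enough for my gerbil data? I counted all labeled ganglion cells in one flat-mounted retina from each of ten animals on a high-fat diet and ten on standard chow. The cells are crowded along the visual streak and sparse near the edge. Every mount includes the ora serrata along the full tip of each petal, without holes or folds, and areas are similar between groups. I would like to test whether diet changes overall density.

Dividing each count by its own mount's area is standard, but it misleads when dissection removes different amounts of sparse periphery, making the trimmed retinas look denser. That situation calls for comparing only a region preserved in every eye.

Your mounts all reach the ora serrata and have no gaps, so they already represent the same anatomy. Go ahead and divide total cells by tissue area, excluding the empty relief cuts. Compare diets with Welch's t-test, using one density per gerbil, and report the difference with its confidence interval.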